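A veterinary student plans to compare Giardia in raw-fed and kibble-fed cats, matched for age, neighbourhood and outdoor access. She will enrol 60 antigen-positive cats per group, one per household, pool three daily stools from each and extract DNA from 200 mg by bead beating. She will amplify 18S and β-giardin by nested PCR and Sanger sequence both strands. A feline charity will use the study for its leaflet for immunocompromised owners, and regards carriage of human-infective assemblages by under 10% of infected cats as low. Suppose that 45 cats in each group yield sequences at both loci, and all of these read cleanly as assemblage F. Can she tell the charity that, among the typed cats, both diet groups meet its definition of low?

Let's start with whether 45 cats is enough. With no positives, the exact two-sided 95% interval reaches about 7.9%, so each group clears 10%, provided we would have recognised a carrier. One cat per household supports independence. The 15 untyped cats in each group could differ, but she has limited her claim to typed cats. Pooling three stools helps with intermittent shedding, and β-giardin makes up for the limited resolution of 18S, so we can trust that F is present.

Does a clean F sequence show that A and B are absent, though? Cats can carry more than one assemblage, and Sanger sequencing typically misses a template making up less than roughly 10 to 20% of the product. Nested PCR can skew the mixture further. Reading both strands examines the same product, and a second locus draws on the same DNA, so all the reads could agree while missing a minority. The charity's definition concerns carriage, and a cat shedding mostly F with a little A still counts.

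We might argue that if A or B were common, it should dominate in at least one of 90 cats. That is some reassurance, but F is adapted to cats and could consistently outnumber the others when they share a host. We have no evidence that hidden mixtures are present, but just five in a group would make 11%, and even one would lift the upper confidence limit to about 12%.

So we can be confident that she cannot make that claim yet. She can say that F was the predominant assemblage detected in every typed cat. Before the leaflet calls carriage low, she should test the existing extracts with PCRs specific for A and B, validated to detect small amounts against an excess of F. If those are all negative, both typed groups meet the definition.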